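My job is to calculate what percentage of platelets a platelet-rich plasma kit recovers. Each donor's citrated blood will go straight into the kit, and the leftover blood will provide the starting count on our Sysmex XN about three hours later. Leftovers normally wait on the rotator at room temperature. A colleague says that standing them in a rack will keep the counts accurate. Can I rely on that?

I need to count the starting blood immediately, as the kit is loaded. The rack helps, but it does not preserve a citrate count for three hours.

On a rotator, platelets in citrate clump, and I should expect to lose about 30% by then. Standing reliably reduces the average loss in human blood that starts without clumps, but about 15% still goes. That error lands in my denominator:

Recovery (%) = 100 × (product count × product volume) / (starting count × volume loaded).

If true recovery were 60% and the product count were accurate, a rotated baseline would give about 86%, and a standing one about 71%. Either would flatter the kit. I cannot adjust afterward, since the loss varies so much from sample to sample.

My procedure will be this:

1. I will invert the blood at collection, set aside the baseline portion upright, invert it just before analysis, and count it at once. Even 15 minutes of rotation costs about 10%.
2. I will pair the uncorrected citrate count with the volume of citrated blood loaded. To quote the donor's circulating count, I will multiply by 1.1, which deals only with dilution.
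3. I will measure the product's volume and count it promptly too. Concentrated plasma might not change at the same rate as whole blood, so I cannot expect the errors to cancel.
4. If the product must wait, I will count paired portions from about ten donors fresh, give one our usual handling, keep the other still, and recount after the delay. I will require an average within about 4.5% of fresh, removing agitation and then shortening the wait if necessary.
5. I will label any low baseline from a rotated leftover with its handling and repeat that run with fresh blood.

I am booking the analyzer for the time of the draws.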